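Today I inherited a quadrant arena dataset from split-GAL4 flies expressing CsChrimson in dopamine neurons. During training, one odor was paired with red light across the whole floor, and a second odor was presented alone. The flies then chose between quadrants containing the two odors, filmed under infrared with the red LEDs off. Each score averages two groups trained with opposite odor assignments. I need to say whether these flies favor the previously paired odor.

The LEDs were off during the choice. When flies choose between lit and dark quadrants, I need a matched empty split-GAL4 baseline, because those controls can seek red light and a zero score can conceal avoidance. Here no quadrant offers light to seek, and reciprocal training cancels a fixed odor bias. Zero is therefore the right expectation if pairing did nothing. I'll run the usual one-sample t-test against zero, counting each reciprocal pair once, and report the mean preference for the paired odor with its confidence interval.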